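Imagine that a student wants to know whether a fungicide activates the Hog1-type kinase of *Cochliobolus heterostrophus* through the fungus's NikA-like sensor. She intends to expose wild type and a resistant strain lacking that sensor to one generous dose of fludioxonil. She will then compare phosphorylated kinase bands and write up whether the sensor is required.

A quick reading could wrongly declare the sensor irrelevant.

**1. Why might her blot mislead her?**

High fungicide doses trigger phosphorylation in this fungus even without the sensor. A mutant band at one such dose cannot tell her whether weaker doses need it. Resistance doesn't guarantee silence, so she should assay growth separately.

**2. What should she run?**

Both strains should receive vehicle, her intended dose, one tenth of it and one hundredth of it. She should measure a target transcript as well as phosphorylation, and sample over time to catch a late response. Each strain needs comparing with its own vehicle and with untreated wild type, because their resting levels may differ.

**3. How should she decide?**

She first confirms that wild type responds. If the mutant never does, her original dose is fine. If it matches wild type down to doses where neither responds, the response doesn't need the sensor. If it responds only to the strongest treatment, she should report that response and judge dependence at weaker doses that still activate wild type.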